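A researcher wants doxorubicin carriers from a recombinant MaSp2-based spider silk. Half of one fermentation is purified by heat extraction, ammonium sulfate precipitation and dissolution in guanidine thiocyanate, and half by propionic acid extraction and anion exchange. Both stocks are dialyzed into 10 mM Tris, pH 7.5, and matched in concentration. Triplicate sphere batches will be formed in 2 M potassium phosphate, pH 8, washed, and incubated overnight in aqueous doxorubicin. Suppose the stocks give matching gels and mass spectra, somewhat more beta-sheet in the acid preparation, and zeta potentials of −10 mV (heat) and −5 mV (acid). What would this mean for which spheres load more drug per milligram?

Doxorubicin is mostly cationic near neutral pH, so the tempting argument is that silk at −10 mV binds more than silk at −5 mV. This requires the charge difference between the stocks to survive sphere formation, and then requires surface potential to track capacity per milligram.

First, consider where the difference comes from. Matching gels and mass spectra make truncation or substantial chemical modification unlikely, so both proteins should carry essentially the same ionizable groups. The 5 mV gap, which is small for measurements on protein solutions, more probably reflects conformation, aggregation or associated ions. Salting out in 2 M phosphate and washing will reorganize the chains and exchange those ions. The gap could therefore shrink or reverse in the spheres.

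Second, consider what those analyses miss. The heat route lacks anion exchange and could retain nucleic acid, which binds doxorubicin. However, even 1% DNA by mass would intercalate only about 3 µg of drug per milligram of spheres, so it would decide the comparison only if contamination were heavy or loading low.

Third, consider where the drug goes. Zeta potential describes the slipping plane outside a particle, whereas overnight incubation lets doxorubicin diffuse inside, bind hydrophobically and stack on itself. Capacity then depends heavily on accessible interior volume and packing. The extra beta-sheet in the acid stock matters here, because it may seed assembly and alter sphere size and porosity. Its direction is not fixed, since tighter crystalline packing could exclude drug while rapid aggregation could leave a more open matrix. Phosphate will also induce beta-sheet in both preparations.

The answer is that these measurements do not rank the spheres, and in particular do not justify choosing the heat preparation. That conclusion is fairly secure, although the two routes may well load differently. The ranking should come from the planned triplicates, expressed as drug recovered from washed spheres per measured dry milligram, since equal stock concentrations need not give equal sphere yields.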